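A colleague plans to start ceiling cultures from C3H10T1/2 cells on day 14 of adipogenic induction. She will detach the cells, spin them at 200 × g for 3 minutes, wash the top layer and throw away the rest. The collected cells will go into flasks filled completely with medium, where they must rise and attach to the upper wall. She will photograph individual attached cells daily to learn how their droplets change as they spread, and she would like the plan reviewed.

Ceiling culture images come only from cells buoyant enough to reach the upper wall of the flask. Anything that sinks never enters the photographs, however it was harvested.

Discarding a pellet becomes a problem when the aim is to recover or describe all the adipocytes in an induced culture. Some preparations send their adipocytes to the bottom of the tube, as OP9 does after six days of induction, and even a visible top layer may not hold them all. For a yield estimate or a size distribution of the whole culture, she would need to examine each fraction before throwing any away.

Her experiment, however, can use only cells that rise, and her question concerns what those individual cells do after attaching. Day-14 C3H10T1/2 cultures yield floating adipocytes, and her spin is a working setting for collecting them alive. Washing that layer is a suitable purification. Any adipocytes that sink would be of no use in these flasks, whatever made them sink.

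She should go ahead as written and discard the pellet.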